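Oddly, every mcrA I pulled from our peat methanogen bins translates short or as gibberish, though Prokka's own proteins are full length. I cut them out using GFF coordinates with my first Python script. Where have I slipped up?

Most likely it's an off-by-one error. GFF coordinates start at 1 and include the end, while Python slices start at 0 and exclude it, so you need seq[start-1:end]. Using seq[start:end] drops the first base of a plus-strand gene and shifts the frame, giving gibberish and early stops.

Next, check the strand in column 7. For minus-strand genes, slice first and then call .reverse_complement() on the Biopython Seq. If both are right, make sure you're using the contig named in column 1 from that bin's Prokka .fna, since Prokka can rename contigs.

To tell which, compare your sequence with the same locus tag in Prokka's .ffn. One base short means indexing, the reverse complement means strand, and an unrelated sequence means the wrong contig. Then use .translate(table=11, cds=True), which handles alternative starts and complains about bad frames. If you just need the genes, take them straight from the .ffn.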